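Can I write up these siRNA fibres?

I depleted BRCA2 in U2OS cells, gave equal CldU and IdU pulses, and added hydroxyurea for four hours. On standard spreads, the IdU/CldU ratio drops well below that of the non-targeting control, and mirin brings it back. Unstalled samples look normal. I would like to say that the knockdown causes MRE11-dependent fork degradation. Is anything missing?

Best answer: Your spreads support that statement as they are.

The time to distrust this assay is when tracts stay long although you have reason to suspect resection, for example when RAD52 is impaired or nascent single-stranded DNA accumulates. A reversed fork's arm contains two labelled strands. If only one is removed, its partner still stains and the fibre looks whole. Treating permeabilised cells with S1 nuclease before spreading removes that partner and exposes the loss.

You depleted BRCA2, where both strands go, and your ratio has already fallen. The degradation is in plain view, so you do not need S1 to detect it.

Finish the usual way. Calculate IdU/CldU for each dual-labelled fibre, take the median for each condition in each biological replicate, and compare those medians. Show the unstalled samples to establish that the drop depends on hydroxyurea, and the mirin samples to link it to MRE11. Include your knockdown validation, as you would for any siRNA experiment.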